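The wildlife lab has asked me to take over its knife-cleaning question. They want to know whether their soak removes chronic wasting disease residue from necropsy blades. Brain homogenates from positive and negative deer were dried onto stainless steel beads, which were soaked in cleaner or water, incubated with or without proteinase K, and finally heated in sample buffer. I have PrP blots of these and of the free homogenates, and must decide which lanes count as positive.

Since digestion happened on the metal, I cannot insist on the usual 6–8 kDa drop. Resistant PrP might only grow fainter, and I would miss it.

I will first confirm that negative-deer beads go from clear signal to blank with enzyme, and that free homogenates clear or shift as expected. Then PrP persisting on positive-deer beads counts, even at its original height. If negative beads retain signal, the digestion needs titrating.

The evidence comes from one mouse-adapted strain, so my water-treated beads must show me whether deer prions behave likewise.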